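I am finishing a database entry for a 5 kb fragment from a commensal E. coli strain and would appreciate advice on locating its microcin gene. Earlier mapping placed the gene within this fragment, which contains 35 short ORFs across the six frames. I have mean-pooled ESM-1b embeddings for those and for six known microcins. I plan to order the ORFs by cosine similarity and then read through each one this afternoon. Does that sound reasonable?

Cosine is the usual first choice, and it is fine here. It can lose divergent peptides when tens of thousands of genomic ORFs compete for a short list, which is when Manhattan or Euclidean distance on unnormalized vectors is preferable. You have 35 ORFs and will read them all, so nothing can be crowded out. Sort by q·x/(‖q‖‖x‖), highest first, and inspect each for a double-glycine-type leader. Reports on these metrics vary among labs, so check retrieval of a known member against a full genome if you ever expand the search.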